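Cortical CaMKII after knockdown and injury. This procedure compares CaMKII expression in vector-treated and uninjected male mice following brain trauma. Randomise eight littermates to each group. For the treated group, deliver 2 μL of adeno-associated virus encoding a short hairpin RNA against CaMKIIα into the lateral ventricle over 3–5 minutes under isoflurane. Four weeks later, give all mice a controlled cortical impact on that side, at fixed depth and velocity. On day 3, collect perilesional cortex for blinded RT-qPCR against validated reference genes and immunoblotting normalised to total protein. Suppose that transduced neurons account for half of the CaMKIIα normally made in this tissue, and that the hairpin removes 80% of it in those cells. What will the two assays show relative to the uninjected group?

Consider what a transduced cortical neuron goes through. It takes up the vector, builds up hairpin expression over one to two weeks, and then continuously destroys CaMKIIα message. Existing protein turns over in days, so by four weeks it should have settled near its new level. The vector persists in these nondividing cells, and knockdown will still be operating three days after the impact.

Your treated mice also experience anaesthesia, a needle track and viral particles that the controls do not, and these might alter CaMKII independently of the hairpin. To rival the expected knockdown, though, they would have to shift expression by tens of percent across the whole sample. A slow 2 μL ventricular injection leaves a narrow track and mostly transient inflammation, with four weeks to settle before a much larger injury common to both groups. At a well-tolerated dose, that contribution should be small. A scrambled-hairpin vector would be needed to formally establish sequence specificity, but its absence does not change the prediction.

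At impact, the neuron is flooded with calcium, and CaMKII autophosphorylates and moves into less soluble compartments. Some neurons die and glia accumulate, lowering CaMKIIα per unit of tissue. Both groups undergo this, so it should largely cancel in the ratio, provided you sample matching regions and blot whole SDS lysates with a phosphorylation-independent antibody. Knockdown could alter neuronal survival, but nothing here suggests a difference large enough to dominate.

Expect both assays to show CaMKIIα at about 60% of the injured, uninjected group, since the untransduced half remains intact and the transduced half contributes another 10%. That 40% reduction corresponds to a normalised qPCR delay of about 0.7 cycles and a band about 0.6 times as intense. Use α-specific primers and quantify the α band near 50 kDa, because including other isoforms would dilute the difference.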